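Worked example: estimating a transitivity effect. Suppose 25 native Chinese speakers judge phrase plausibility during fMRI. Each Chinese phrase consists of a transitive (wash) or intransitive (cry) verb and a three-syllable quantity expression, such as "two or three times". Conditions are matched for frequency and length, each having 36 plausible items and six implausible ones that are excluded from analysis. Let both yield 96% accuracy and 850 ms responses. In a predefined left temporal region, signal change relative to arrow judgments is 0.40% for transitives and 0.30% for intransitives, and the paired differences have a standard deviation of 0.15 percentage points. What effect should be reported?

The quantity of interest is the within-participant difference, 0.40% minus 0.30%, or 0.10 percentage points. Its standard error is 0.15 divided by the square root of 25, which is 0.03. This gives a t value of 3.33 on 24 degrees of freedom, and the critical value of 2.064 gives a 95% margin of about 0.062. Because the region was predefined, this test needs no whole-brain correction.

One possible concern is that the frame has no object, which might make transitive phrases sound incomplete and raise temporal activity through awkwardness. Chinese, however, readily omits objects, and a verb followed by an expression of frequency is natural with both wash and cry. Awkwardness strong enough to drive the contrast should also tend to slow plausibility judgments or produce more rejections, yet both conditions give 850 ms responses and 96% accuracy. A subtle difference is not strictly excluded, but neither the grammar nor the behaviour supports it as the explanation.

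A second consideration is the baseline. Arrow judgments may themselves raise or lower activity in this region, but their contribution cancels in the paired difference. It does not cancel in a ratio, so describing the result as 33% more activation would make the effect depend on the choice of control task.

The report should state that transitive phrases produced a signal change 0.10 percentage points greater than intransitive phrases in the predefined left temporal region, with a 95% confidence interval of 0.04 to 0.16, t(24) = 3.33, two-sided p of about 0.003, and a paired standardised effect (Cohen's dz) of 0.67. With frequency, length and performance matched, this can reasonably be interpreted as an effect of verb transitivity.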